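Dear colleague,

Every established laboratory stock does things it was never chosen for, and we readily mistake them for our own handiwork. Embryologists trace a gene-delivery virus in chicks by staining its Gag protein. Yet even certified pathogen-free birds inherit viral sequences that make Gag. The patches look like infection, and they vary so much between embryos that a few clean controls prove little.

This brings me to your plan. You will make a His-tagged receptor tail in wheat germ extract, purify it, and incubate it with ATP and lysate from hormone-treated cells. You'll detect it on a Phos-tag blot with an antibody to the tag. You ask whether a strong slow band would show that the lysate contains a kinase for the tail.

You would be counting a standard biological preparation as empty of the activity you seek, so anything it does would become your discovery. The wheat germ corresponds to the embryo, and its kinases to the inherited viral genes. They could make an inactive lysate look active. The embryologist can stain for a protein specific to the vector, but Phos-tag cannot tell who attached a phosphate.

Proteins lacking kinase domains can emerge phosphorylated even from E. coli, probably through host enzymes. I only suspect it of your tail, so blot each preparation with and without phosphatase before adding lysate. If it's already shifted, treat the batch with untagged alkaline phosphatase and repurify on nickel resin. Measure what remains in a time-zero reaction, and attribute to your lysate only the gain beyond it.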